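A microscopist would naturally take fewer galectin-8 spots to mean less membrane damage, since this protein gathers at ruptured compartments. But I read that the calcium chelator BAPTA-AM stops it gathering at damaged macrophage phagosomes. The spots go while the holes remain.

Senescence staining has a similar weakness. After a pulse of bafilomycin, chemotherapy-treated cells lose their β-galactosidase stain yet otherwise still look senescent, probably because the drug disrupts the lysosomal enzyme that makes the color. In each case, the intervention seems to reach the machinery doing the reporting.

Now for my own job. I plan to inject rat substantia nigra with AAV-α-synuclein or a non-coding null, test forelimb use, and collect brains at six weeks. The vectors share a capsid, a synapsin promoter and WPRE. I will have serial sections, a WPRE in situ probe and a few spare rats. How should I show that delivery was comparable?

My probe sees a cellular product several steps removed from delivery, and anything that impairs one of those steps will read as less input. Transcript buildup is my equivalent of galectin recruitment or enzyme activity, and dropping the reading frame probably impairs it through nuclear retention or faster decay. Unlike a drug, that difference is built into my control. I could easily call good null injections underdosed.

The specific expectation, though thinly documented, is weak puncta from the null against filled cells from α-synuclein, even with extra null vector and substantial neuron loss on the coding side. I will therefore match doses by droplet digital PCR and choose a threshold that picks up lone puncta above uninjected background. I'll outline where labeled cells occur and calculate nigral coverage, avoiding positive-pixel area because it rewards filling. The spare rats will go to vector DNA measurement before neurons start dying.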